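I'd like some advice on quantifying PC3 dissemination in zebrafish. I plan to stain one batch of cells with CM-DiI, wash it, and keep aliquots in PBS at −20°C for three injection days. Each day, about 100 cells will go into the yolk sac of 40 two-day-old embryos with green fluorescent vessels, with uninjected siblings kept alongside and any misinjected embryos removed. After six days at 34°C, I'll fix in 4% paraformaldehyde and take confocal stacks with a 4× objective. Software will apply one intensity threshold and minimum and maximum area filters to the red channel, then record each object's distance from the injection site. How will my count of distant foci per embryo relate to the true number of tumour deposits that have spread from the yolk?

I'll start with how many living cells reach the needle. PBS at −20°C freezes without any cryoprotection. As ice forms, the remaining liquid concentrates from about 0.15 M salt to several molar, roughly a twentyfold to thirtyfold rise, and ice and osmotic stress rupture membranes. I'd expect roughly zero to a few viable cells per 100 injected, with the damage done in the first freeze.

The dye, however, survives. A cell about 15 µm across can yield many fluorescent fragments, which macrophages can collect and carry away. At very roughly 1–5 µm per minute, they could cover a millimetre within a day, and they have six. At 4×, with pixels a few micrometres wide, a loaded macrophage would pass my filters as a tumour cell. Uninjected siblings contain no dye, so they wouldn't expose this.

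I therefore expect the count to bear essentially no relation to true deposits: there may be several red foci where there are no living tumour cells. I'd stain freshly harvested cells each injection day, check viability and inject within a couple of hours. I'd also include freeze-killed labelled cells as a background control, and confirm deposits with a genetically encoded marker or human-specific staining.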